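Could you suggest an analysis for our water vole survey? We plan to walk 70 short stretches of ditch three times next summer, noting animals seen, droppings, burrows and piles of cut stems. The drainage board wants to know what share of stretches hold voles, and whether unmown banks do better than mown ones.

In American pikas, allowing sign-specific false detections lowers estimated initial occupancy by about a quarter, so see whether doubtful signs drive your answer. Grade each observation as ambiguous or unambiguous. Count stretches with only ambiguous evidence, then fit the standard occupancy model with those records retained and with them zeroed. If your conclusions hold, keep it. Otherwise, put cameras on some of those stretches that summer, including confirmed stretches to show that cameras find residents. Try modeling false positives if many doubtful stretches are empty, or uneven detection if most hold voles.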